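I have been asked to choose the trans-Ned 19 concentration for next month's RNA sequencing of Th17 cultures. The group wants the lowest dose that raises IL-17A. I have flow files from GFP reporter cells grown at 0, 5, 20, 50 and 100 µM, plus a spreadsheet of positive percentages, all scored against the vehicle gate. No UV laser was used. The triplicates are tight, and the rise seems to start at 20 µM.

My choice rests on whether that first small rise is really GFP. The drug itself fluoresces, and it can reach the green detector with UV off. More drug would push more nonexpressing cells over the vehicle gate, equally in each triplicate. I could end up sequencing a dose that induces nothing.

The files contain no treated nonreporter cells, and I have no correction factor to borrow, since the evidence is from a single lab. So 20 µM stays unresolved until I rerun the titration.

I'll grow wild-type cells beside the reporters at all five doses, with identical stimulation, timing, washing and acquisition. The 99.5th percentile of wild-type cells at 20 µM becomes the threshold for reporters at 20 µM, and likewise for the rest. Overlaying the wild-type histograms will show how much our cytometer is affected.

Then I'll pick the lowest dose whose increase survives and is backed by ELISA. I'll track division too, because 50 µM can slow it and 100 µM can stop it, which would complicate the expression profiles.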